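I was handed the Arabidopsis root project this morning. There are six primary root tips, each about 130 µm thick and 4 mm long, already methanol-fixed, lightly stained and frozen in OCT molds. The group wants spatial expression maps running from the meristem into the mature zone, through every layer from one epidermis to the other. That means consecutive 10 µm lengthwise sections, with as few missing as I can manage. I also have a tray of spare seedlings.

First I should work out my margin. A straight root of diameter d and length L, tilted by θ and cut at thickness t, gives about (d − L tan θ)/t full-length sections. For mine, that is 13 when level, 6 at 1° and none at 1.9°. I cannot trust a root to have settled that precisely in its mold. Aligning the block face or adding OCT on top would leave it at whatever angle it froze.

So I need to cut the plane first and then put the root on it.

1. I will freeze plain OCT on a chuck and shave it until I have an unbroken flat area larger than the root.
2. I will lock the head and mark the chuck's rotation. Everything depends on keeping both, since the bed only matches the blade's path in that position.
3. Following the stain, I will dig out a root while keeping it cold. The old OCT must come off as completely as possible, because a lump underneath would prop up one end.
4. I will set the root down so that it touches everywhere, letting a curved one soften just enough to settle.
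5. I will add a little chilled OCT and freeze it at once, without melting the bed.
6. I will retract the head, return the chuck to its mark, wait for the temperature to steady, and collect at 10 µm from the first hint of tissue. Neighboring sections must not overlap their OCT, or they may attach poorly.

Both ends ought to show within a few cuts. A short patch creeping along the root would mean tilt, and separate islands would suggest a bow.

Evidence that this handling spares RNA is limited and may not carry over to plants. I will rehearse on fixed spares, pooling sections from two or three per extraction, and compare RNA integrity with and without the transfer.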